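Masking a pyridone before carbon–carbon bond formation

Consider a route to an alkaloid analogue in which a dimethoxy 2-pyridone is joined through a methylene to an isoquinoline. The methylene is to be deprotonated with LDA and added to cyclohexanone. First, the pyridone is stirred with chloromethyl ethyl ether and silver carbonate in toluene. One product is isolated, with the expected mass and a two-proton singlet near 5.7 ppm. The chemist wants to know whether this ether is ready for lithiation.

The electrophile is a chloromethyl ether, so silver's usual preference for oxygen may reverse completely. Presume N-alkylation, which fits the same mass and singlet. Locate the protecting group's acetal-type methylene by carbon NMR: about 91 ppm indicates oxygen attachment, and 71–78 ppm indicates nitrogen. The N-isomer can form a coloured anion yet fail to add to ketones. If you have it, protect fresh pyridone in dry DMF with diisopropylethylamine (2 equivalents) and chloromethyl ethyl ether (3 equivalents, a volatile carcinogen) for 3 hours at room temperature, then separate the isomers. Evidence is narrow, so check each substrate.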